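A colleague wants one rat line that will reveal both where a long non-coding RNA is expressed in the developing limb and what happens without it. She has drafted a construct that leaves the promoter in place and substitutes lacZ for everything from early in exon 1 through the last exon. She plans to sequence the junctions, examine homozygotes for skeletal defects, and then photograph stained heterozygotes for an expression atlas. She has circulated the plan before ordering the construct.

The plan should give a convincing null, but none of its checks validates the atlas. A correctly targeted allele can cause a phenotype without reporting expression. Mouse Hotair behaves this way when almost entirely replaced from exon 1, whereas a replacement starting in exon 2 reports faithfully. That is a single locus, and many exon 1 reporters work, so this rat design is simply unvalidated.

For the atlas, she should preserve exon 1 and the first intron, replace from exon 2 onward, and give lacZ its own start codon and Kozak consensus. The remaining RNA might still function. Since she also needs a sure null, she should build the full deletion too and compare their phenotypes.

Before photography, she should stain about five heterozygotes per allele for up to 24 hours, at the rat stage corresponding to mouse embryonic day 12.5. Wild-type littermates and a proven lacZ line belong in the same run. If the positive control works but an allele is blank where stage-matched wild types contain the RNA, she should reserve that allele for phenotyping.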